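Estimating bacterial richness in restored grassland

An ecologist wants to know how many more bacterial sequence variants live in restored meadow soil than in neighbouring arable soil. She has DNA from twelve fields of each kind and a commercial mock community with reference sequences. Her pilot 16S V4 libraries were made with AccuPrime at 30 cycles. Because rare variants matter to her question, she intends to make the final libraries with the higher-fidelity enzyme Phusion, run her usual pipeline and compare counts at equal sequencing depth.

The richness estimate depends first on how many false variants the PCR creates. Incomplete products can prime on related templates, making chimeras that look like rare organisms. High fidelity offers no assurance against this, and Phusion can make several times as many chimeras as AccuPrime while miscopying fewer bases. Denoising reduces base errors about tenfold, but many chimeras survive both denoising and chimera calling. Equal depth does not remove them, and they need not inflate both soils equally.

She should therefore settle the PCR before counting anything.

1. Amplify the mock and extracts of both soils with each enzyme at 30 cycles and at lower numbers, such as 22 and 26. KAPA HiFi is another candidate for low chimera formation, although yield and primer dimers can be troublesome.
2. Compute all two-parent chimeras of the mock references. Before chimera removal, flag each mock read that is at least three bases closer to a chimera than to any single reference. The chimera percentage is 100 times the flagged reads divided by all reads in that library.
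3. Measure base errors in the remaining reads, both raw and denoised.
4. Run the usual chimera caller on the mock and record the share of flagged reads it finds. A small amount removed may simply mean poor detection.
5. Select the enzyme that combines few chimeras with low denoised error and usable yield, at the lowest workable cycle number. Record its performance as the new baseline.
6. Prepare every field's library that way, denoise, remove detected chimeras and count variants at equal depth. Report the difference in mean richness with a confidence interval, treating fields as replicates.

Expectations about particular enzymes rest on narrow evidence and may shift with buffer and cycling. Soil is also far more diverse than a mock, so the mock percentage cannot be subtracted from her counts as a correction.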